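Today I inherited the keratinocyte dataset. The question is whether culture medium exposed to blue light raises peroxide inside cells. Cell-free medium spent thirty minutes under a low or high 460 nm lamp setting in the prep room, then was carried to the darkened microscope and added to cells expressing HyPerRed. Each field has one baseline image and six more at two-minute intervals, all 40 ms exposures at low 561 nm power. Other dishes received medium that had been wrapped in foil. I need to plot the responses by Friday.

HyPerRed brightness depends both on how oxidized the probe is and on how much of it remains unbleached. That matters when cells sit under blue light for minutes. The raw trace can then hold briefly and sink even as peroxide accumulates, and I would have to divide by the insensitive C199S variant at matching times and intensities.

So where did the light go here? It fell on cell-free medium in another room. The sensor itself received seven brief, weak exposures, which should bleach very little. Turning up the lamp could change the medium, but could not directly bleach a protein that was never under it.

Ordinary baseline normalization will do. I will subtract background, take each cell's median fluorescence, and calculate F(t)/F(before addition). Then I will plot the mean and uncertainty across dishes for the low, high and foil groups.

If irradiated medium delivers enough peroxide, its traces should rise above the foil group, and I can read a larger rise as more sensor oxidation. I will report these as relative changes.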